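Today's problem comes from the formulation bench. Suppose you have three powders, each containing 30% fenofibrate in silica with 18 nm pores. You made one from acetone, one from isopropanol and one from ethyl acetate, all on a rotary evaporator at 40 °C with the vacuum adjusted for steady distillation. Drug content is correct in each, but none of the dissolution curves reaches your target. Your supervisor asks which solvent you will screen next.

All three powders were made at 40 °C, so you have held fixed something that can matter more than the solvent. As a cool solution concentrates, it probably saturates before the silica has adsorbed the drug. Some crystals form, and release suffers. Hot solvent should keep the drug dissolved for longer.

So go back to ethyl acetate and stay at 30%. Vent the evaporator, rotate at about 50 rpm, and boil at atmospheric pressure, which means 77 °C. When you see no more liquid, go below 10 mbar for half an hour, then test for residual solvent. Could you leave the pump on and just turn up the bath? No, because the pressure decides how hot a boiling liquid gets.

This advice rests on one drug and one silica at bench scale, so check your own product. Follow non-sink dissolution for two hours alongside the cool batch, and examine fresh and stored powder by both calorimetry and diffraction. Consider a lower loading only after you have settled the temperature.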